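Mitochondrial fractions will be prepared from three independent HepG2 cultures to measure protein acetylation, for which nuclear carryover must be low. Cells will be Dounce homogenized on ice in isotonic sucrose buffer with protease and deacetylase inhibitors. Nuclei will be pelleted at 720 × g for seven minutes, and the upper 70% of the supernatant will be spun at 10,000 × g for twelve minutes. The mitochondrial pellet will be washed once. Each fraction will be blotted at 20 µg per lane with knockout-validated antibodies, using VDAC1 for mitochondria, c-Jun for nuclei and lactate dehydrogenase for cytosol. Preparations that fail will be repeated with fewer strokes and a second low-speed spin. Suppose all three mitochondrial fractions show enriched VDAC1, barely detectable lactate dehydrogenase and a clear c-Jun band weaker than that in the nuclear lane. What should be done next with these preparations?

Enriched VDAC1 tells me that I have recovered mitochondria, and the near absence of lactate dehydrogenase tells me that the wash removed most soluble protein. It should also have removed any c-Jun that had simply leaked from nuclei and stayed in solution. Since the antibody is knockout validated, I accept that the band is c-Jun and that it is attached to something that sediments.

Is that something nuclear? Homogenization can tear nuclei into fragments that escape a 720 × g spin, and taking only the upper supernatant would not exclude them. But c-Jun is a mobile, regulated transcription factor, and I cannot assume that none of it associates with mitochondria or other membranes in a crude pellet. Either explanation would repeat across three cultures handled alike. Nor does the weaker band reassure me. With 20 µg in each lane, even a fifth of the nuclear signal would imply substantial contamination if it all came from nuclear fragments.

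The distinction matters because histones are abundant and heavily acetylated, so a little chromatin could supply much of my apparent mitochondrial acetylation. Yet repeating the preparations has its own cost. Fewer strokes would rupture fewer nuclei, but would also release fewer mitochondria, and another spin would lose more. If the c-Jun is not in nuclear debris, I could end up with less material, the same band and another apparent failure. I cannot tell which explanation is right from this blot, but the material I already have can settle whether chromatin is present.

I will keep all three preparations frozen with their inhibitors and blot aliquots for histone H3 and lamin B1, beside a dilution series of the nuclear fraction that extends below the carryover I can tolerate. If both markers fall below that limit, the preparations go forward despite the c-Jun. If either exceeds it, I will repeat with fewer strokes and the second spin.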